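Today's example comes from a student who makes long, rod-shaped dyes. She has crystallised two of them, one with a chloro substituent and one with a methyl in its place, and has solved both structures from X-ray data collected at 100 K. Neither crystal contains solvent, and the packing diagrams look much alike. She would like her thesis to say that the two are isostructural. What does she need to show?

She needs to show that the whole packing agrees, and similar substituents cannot promise that. You might run XPac and stop when it finds a 3-D construct, a shared arrangement repeating in three dimensions. But imagine colouring every second molecule red. The red ones also repeat in three dimensions, so XPac can give that answer with half the crystal unmatched.

Mercury's Crystal Packing Similarity tool would expose those neighbours. With rods, however, its default 15 molecules can all sit in one double layer, telling you nothing about how the next one stacks.

So she uses both. She runs XPac on corresponding core atoms at default tolerances and inspects the construct for skipped molecules. In Mercury, she allows molecular differences, sets tolerances of 20% and 20°, and compares at least 20 molecules, preferably 30 for this shape. Then she looks at the cluster and enlarges it if it hasn't left the double layer.

She may write "isostructural" when the construct includes every molecule and that larger cluster overlays completely. Otherwise, she describes what is shared and what differs.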